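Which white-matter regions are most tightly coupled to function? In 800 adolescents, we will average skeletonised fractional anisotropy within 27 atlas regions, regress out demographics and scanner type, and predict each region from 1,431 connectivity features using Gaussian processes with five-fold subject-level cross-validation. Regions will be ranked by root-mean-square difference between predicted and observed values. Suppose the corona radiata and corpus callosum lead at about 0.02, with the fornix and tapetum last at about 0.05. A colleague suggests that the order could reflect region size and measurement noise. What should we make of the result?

Root-mean-square error is measured in anisotropy units, and it depends on both how much a region varies between people and what fraction of that variation is predicted. For a reasonably calibrated model, it is approximately the region's residual standard deviation multiplied by the square root of one minus the squared predicted-observed correlation.

If connectivity carried no information at all, each model would predict roughly the mean, and its error would equal that standard deviation. Regions with spreads of 0.02 and 0.05 would then give exactly the reported result. Real coupling changes this little: a correlation of 0.3 reduces error by about 5%, and even 0.5 reduces it by only 13%. For coupling alone to turn 0.05 into 0.02, the leading regions would need correlations above 0.9, which is implausible for resting-state connectivity.

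The colleague's suggestion, by contrast, fits the anatomy. The corona radiata and corpus callosum average many skeleton voxels and give stable means. The fornix and tapetum are small and border the ventricles, so fluid contamination, misregistration and anatomical variation widen their spread. Skeletonisation reduces these effects without removing them, and a two- to threefold difference in spread is quite plausible. Mean anisotropy is a weaker explanation, since the corona radiata and corpus callosum differ considerably in it yet both lead. Whether the extra spread is noise or real biology, it raises the error regardless of coupling.

The ranking should therefore be read mainly as a ranking of regional variability, and it does not identify the most tightly coupled regions. Each error should be compared with that from predicting the training mean, which will probably reproduce nearly the same order. Regions should then be ranked by cross-validated variance explained or predicted-observed correlation, tested against subject-level permutations. Because noise also limits those scores, regional reliability must be considered before any remaining differences are attributed to coupling.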